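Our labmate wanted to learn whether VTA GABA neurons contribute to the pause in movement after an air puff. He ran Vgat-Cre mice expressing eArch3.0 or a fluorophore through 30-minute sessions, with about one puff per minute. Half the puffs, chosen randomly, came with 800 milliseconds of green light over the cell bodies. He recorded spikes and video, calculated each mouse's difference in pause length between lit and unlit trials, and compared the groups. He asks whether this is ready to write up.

The design and analysis are appropriate. A half-hour Arch experiment in these neurons would deserve a second look if the laser stayed on throughout. Inhibition can then diminish within a minute, and eNpHR3.0 at about 10 mW is the better starting choice. What matters, however, is the duration of each exposure. His lasts 800 milliseconds and is followed by a minute or so of darkness at least. The cells never undergo prolonged ion pumping, and Arch works well for such brief inhibition.

He should go ahead with one lit-minus-unlit difference per mouse and report the difference between groups with its confidence interval. The fluorophore animals, given the same power and timing, account for effects of seeing the flash or warming the tissue. Neither a new virus nor a continuous-light test is needed.

Laboratories have had mixed results with these opsins, so he should use the spikes already collected to confirm that firing is lower on lit puffs than on unlit puffs. His conclusion should concern reduced activity around the puff, without claiming complete silencing.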